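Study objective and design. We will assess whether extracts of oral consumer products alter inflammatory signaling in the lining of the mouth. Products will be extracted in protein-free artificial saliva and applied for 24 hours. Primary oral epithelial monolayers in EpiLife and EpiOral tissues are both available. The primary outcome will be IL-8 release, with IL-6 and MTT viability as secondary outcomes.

Product effects will be calculated as the extract response divided by the response to an equal percentage of blank saliva. Medium alone is an unsuitable denominator, because 5–20% saliva elevates IL-8 in these monolayers dose-dependently, up to approximately 15-fold, without reducing viability.

EpiOral will be the preferred model, as it lacks a consistent IL-8 response to saliva. Before product testing, blank titrations covering all three outcomes will jointly determine the model, recipe and percentage. That percentage will be fixed across doses, and the blank's effect relative to buffer or medium will be reported separately.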